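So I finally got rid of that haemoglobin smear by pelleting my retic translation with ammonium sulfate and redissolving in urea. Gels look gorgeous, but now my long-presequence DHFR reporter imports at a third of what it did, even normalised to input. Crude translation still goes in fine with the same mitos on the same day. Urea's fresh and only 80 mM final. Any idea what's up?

Most likely the cleanup stripped off lysate chaperones and targeting factors. Strong presequences, as long ones often are, seem to recruit these to keep the precursor soluble and deliver it to the receptors. Without them it still counts as input but imports less well. Urea also buys you little here, because a long presequence already lets matrix Hsp70 unfold DHFR efficiently.

I'd go back to crude translation, added undiluted to warm, energised mitochondria, and remove the haemoglobin after import. Spinning the mitochondria through a 500 mM sucrose cushion and moving them to a fresh tube should keep your gels clean.

If you need denatured precursor, dissolve the pellet fully in 8 M urea with 10 mM DTT, spin it hard, and pipette the supernatant straight into the mitochondria with immediate mixing. The crude translation also brings ATP and a regenerating system, so if your buffer lacks these, add 2 mM ATP, 5 mM creatine phosphate and 0.1 mg/ml creatine kinase. Ammonium sulfate carryover is less likely at your dilution, but respin the pellet and remove the last droplet. The 80 mM urea should be harmless.

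For a quick diagnosis, compare both preparations with two extra reactions: urea precursor with blank lysate already in the tube, and crude precursor plus a mock pellet dissolved in urea. Rescue by lysate points to lost factors or energy, while inhibition by the mock points to carryover. You can check for aggregation by diluting precursor without mitochondria and seeing whether it pellets.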